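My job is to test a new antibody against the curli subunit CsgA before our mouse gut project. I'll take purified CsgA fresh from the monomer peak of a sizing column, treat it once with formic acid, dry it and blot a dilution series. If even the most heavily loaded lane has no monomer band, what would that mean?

A blank after a single solubilizing step can mislead, because an enclosed target may never be released. In intestinal samples, curli fibers can stay in the well, possibly screened from the acid by debris. Hence the three rounds of acid, freezing and lyophilization for tissue, and the practice of blotting wells.

But whatever its cause, that failure needs fibers. I'm starting with dissolved subunits in clean buffer, so the acid has nothing to penetrate. Provided that the usual membrane stain shows transferred protein, a blank would mean that the antibody or detection reagents aren't working under these conditions. I'll go ahead with one treatment.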